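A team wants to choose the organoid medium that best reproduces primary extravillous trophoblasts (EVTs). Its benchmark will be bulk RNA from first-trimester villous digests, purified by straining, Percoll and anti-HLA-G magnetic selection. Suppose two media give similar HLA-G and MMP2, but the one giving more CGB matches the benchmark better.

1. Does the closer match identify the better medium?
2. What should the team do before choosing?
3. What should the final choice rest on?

1. Such eluates can contain CGB-rich syncytiotrophoblast fragments, which are larger than EVTs and multinucleated. The closer match could therefore reward syncytial differentiation.

2. The team should check about 600 objects in Hoechst-stained eluate, distinguishing fragments from clumps. If fragments occur, it should isolate small mononucleated cells by pipette under a microscope and compare their CGB with whole eluate by qPCR.

3. It should rest on a benchmark that represents EVTs. If fragments raise CGB appreciably, profile small pools of picked cells, confirm high HLA-G and MMP2, and rank the media against those.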